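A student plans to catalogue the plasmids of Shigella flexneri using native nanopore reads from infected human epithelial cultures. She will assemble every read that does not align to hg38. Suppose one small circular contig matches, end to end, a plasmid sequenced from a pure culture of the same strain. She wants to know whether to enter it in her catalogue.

Reads left after host subtraction can still be human.

**When does that mislead?** Assembling them all from Shigella-infected human cultures turns human repeats into apparent plasmids and ties the chromosome to the largest plasmid. Assembling only those with Dam 6-methyladenine recovers the real molecules, with the chromosome sometimes fragmented.

**What settles this contig's origin?** Its whole length matches a plasmid from host-free material, which is independent confirmation that it is bacterial.

**What should she do with it?** This contig needs no methylation evidence. She should catalogue it as a real plasmid.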